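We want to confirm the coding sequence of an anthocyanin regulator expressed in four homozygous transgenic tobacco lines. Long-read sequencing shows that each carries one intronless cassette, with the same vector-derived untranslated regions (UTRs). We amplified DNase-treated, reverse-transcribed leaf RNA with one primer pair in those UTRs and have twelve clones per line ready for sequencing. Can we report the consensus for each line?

A sequence's share of cDNA clones reflects both its abundance in the RNA and how readily it amplifies. If two transcripts start at amounts A and B and multiply by factors a and b per cycle, their ratio after n cycles is about (A/B) × (a/b)^n.

The second factor can overwhelm the first. This can happen even in a homozygous plant when duplicated first exons give transcripts different 5′ UTRs. The forward primer may then decide which coding sequence wins, so an uncharacterized locus calls for two forward primers and genomic follow-up of any conflict.

These lines, however, each carry one sequenced, intronless cassette, and the primers bind its vector-derived UTRs. There is no second first exon to supply a competing transcript. With B equal to zero, primer efficiency changes the yield but leaves the identity of the product alone. One pair is enough.

What remains is error from reverse transcription, PCR and sequencing. Such errors mostly fall at different positions in different molecules, so the base shared by most clones is the best estimate of the template. The ordinary procedure follows from that.

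1. Check that a control without reverse transcriptase gives no band, because DNA from an intronless cassette would yield a product of the same size.
2. Sequence the inserts completely on both strands.
3. Trim away cloning vector, primer sequences and poor base calls.
4. Align the clones from each line separately and take the majority base at every position.
5. Treat scattered changes found in single clones as probable copying errors. Check a recurring change in a fresh RT-PCR, since an early error can be inherited by several clones.
6. Translate each consensus and compare it with the cassette.

Report that consensus as the line's expressed transgene sequence.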